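**Is the carrier really inert?**

When enzymatic assembly of iron-sulfur clusters is watched by mass spectrometry, the customary ammonium acetate buffer gives clean spectra but slows the reaction. Acetate possibly competes for iron or for an enzyme's substrate site. An ingredient chosen for convenience can be plentiful enough to rival the intended partners.

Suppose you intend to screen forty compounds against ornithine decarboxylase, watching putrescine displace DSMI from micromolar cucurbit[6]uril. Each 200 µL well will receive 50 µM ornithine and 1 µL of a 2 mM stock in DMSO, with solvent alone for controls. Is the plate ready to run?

That microlitre makes the solvent 0.5%, or 70 mM, enough for weak binding to beat a scarce competitor. Unlike acetate, it need not slow any enzyme: DMSO takes the dye's place in the host. About 0.056% halves the fluorescence, so your controls and samples would all start near a tenth of normal, and hits would be missed. Revise the plan first.

1. Titrate DMSO against the reporter, expecting a limit near 0.005%.
2. Use aqueous stocks where possible.
3. Otherwise, react without reporter and dilute timed aliquots a hundredfold into it.
4. Confirm with matched standards that the resulting putrescine, at most 0.5 µM, is detectable.
5. Check that enzyme-free vehicle wells are nearly as bright as solvent-free ones.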